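If you measured DNA repair enzymes, you'd assume that a good standard curve meant a working assay. But crude nuclear extract can look nearly inactive while purified enzyme cuts well, probably because other proteins in the extract coat the scarce DNA substrate. Adding decoy DNA brings the activity out.

Now take an RNA-binding protein purified from bacteria. It gives one clean band, yet barely binds DNA until you digest the bacterial RNA that came with it, which was probably sitting on the binding surface. Both preparations bring their own obstacle.

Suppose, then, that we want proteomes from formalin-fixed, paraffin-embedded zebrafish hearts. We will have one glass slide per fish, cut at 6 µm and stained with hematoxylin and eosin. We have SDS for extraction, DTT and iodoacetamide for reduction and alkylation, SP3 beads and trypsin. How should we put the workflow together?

Notice that our extract will hold more than the molecules we want. When bystanders reach a reaction, they can choke it, and we blame the specimen. The dyes stand where those stray proteins and RNA stood, and we might wrongly decide that a fish heart is too small to analyse.

In human brain stained this way, reducing and alkylating in the lysate forfeits as much as 80% of the peptide, probably because of eosin. I'd suspect trouble in fish too.

We have no decoy to offer, but washing first restores the yield in brain. So extract without DTT or iodoacetamide, bind to beads in 70% acetonitrile, and wash twice with 70% ethanol and once with acetonitrile. Then reduce, alkylate and digest. Before committing your slides, test both orders on spare stained and unstained hearts, whose yields should roughly match when washing comes first.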